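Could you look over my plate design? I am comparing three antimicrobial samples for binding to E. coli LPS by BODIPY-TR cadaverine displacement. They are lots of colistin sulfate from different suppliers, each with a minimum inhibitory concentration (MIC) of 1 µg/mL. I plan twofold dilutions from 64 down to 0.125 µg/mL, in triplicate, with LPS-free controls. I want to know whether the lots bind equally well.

Run the whole dilution series, because you need both the rise and the plateau to compare midpoints. High doses can mislead with singly charged, surfactant-like compounds, whose signal may fall from about twice the MIC, probably through probe quenching in mixed micelles with LPS. Your samples are colistin, a polycationic peptide that does not show this decline, so your range is appropriate. Subtract the LPS-plus-probe baseline, scale all readings to one lot's plateau, and fit each curve. Then compare the half-maximal concentrations and their confidence intervals across independent runs.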